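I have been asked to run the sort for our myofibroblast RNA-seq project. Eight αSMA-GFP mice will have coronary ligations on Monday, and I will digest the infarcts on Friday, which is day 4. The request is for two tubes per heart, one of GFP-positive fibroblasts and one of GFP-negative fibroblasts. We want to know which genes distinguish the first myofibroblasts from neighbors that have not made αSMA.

What will actually be in the second tube? At day 4, I can expect nearly nine in ten green cells to contain αSMA, but about four in five αSMA-positive cells to be dark, probably because GFP trails the protein. Most myofibroblasts would land in my comparator and shrink the expression differences. No gate can recover a signal that is absent.

The evidence for this is limited to one line, so I will first co-stain GFP and intracellular αSMA in day 4 fibroblasts. I need over 90% agreement in both directions, with under 10% of dark cells containing αSMA.

Agreement should pass 90% by day 10, and a validated later harvest would be easiest. Our question concerns the first myofibroblasts, though, so I will plan to sort on the protein. That means applying fixable viability dye and surface antibodies, fixing and permeabilizing under RNA-preserving conditions, and staining αSMA with RNase inhibitors. My comparator must lack both αSMA and GFP. I will pilot RNA quality, order fixation-compatible kits, and check both tubes for αSMA and Acta2 before sequencing.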